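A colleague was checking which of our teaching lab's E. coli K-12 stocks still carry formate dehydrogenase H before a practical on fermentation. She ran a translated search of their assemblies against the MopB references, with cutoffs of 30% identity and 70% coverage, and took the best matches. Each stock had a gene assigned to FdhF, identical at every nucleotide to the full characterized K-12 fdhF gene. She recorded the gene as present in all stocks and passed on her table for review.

Review: Her conclusion stands. Permissive cutoffs like these cause trouble when divergent sequences are named after their nearest reference. In that setting, the complex I subunit NuoG can be counted as cytoplasmic formate dehydrogenase, even with NuoG among the references, because the shared fold dominates the score and the missing metal ligand hardly affects it. Such a survey needs the ligating cysteine or selenocysteine confirmed in every hit, however high the score.

Here, each counted gene is identical along its entire length to the gene for a characterized enzyme. That identity includes the selenocysteine codon, so there is no difference in which a lost ligand could hide. The stocks also have nuoG, but it is a separate gene and none of her calls rests on it. A further alignment or tree would add nothing.

She should count stocks with the gene, divide by stocks examined, and report presence in all of them, as she has done. The table is approved as a record of gene presence, and preparation for the practical can go ahead.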